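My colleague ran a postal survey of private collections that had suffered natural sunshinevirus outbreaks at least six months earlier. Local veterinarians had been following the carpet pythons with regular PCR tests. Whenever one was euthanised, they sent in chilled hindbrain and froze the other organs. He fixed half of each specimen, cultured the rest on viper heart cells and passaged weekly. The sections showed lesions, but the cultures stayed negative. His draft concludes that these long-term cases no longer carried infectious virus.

The conclusion does not follow, because negative brain cultures are expected even in pythons that are still shedding. Lesions do not predict recovery at this stage. The damage may be partly immune-mediated, although that explanation is untested.

He should ask each practice for any frozen oral-cloacal swabs taken during life, measure them by qPCR and culture the richest one per animal. Having many dates matters most, since shedding rises and falls and the best specimen may precede death by months. The fluid needs vortexing, clarification and passage through a 0.45 µm filter, followed by medium containing antibacterial and antifungal agents. His second culture should be a clarified homogenate of the stored liver and kidney, pooled together.

He can keep his weekly passages, watching for syncytia and confirming by supernatant qPCR against samples from uninfected snakes. Where both cultures fail, another strong swab deserves a try.

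This ranking has a narrow evidence base, so he should tabulate his own recovery by specimen. A positive swab culture would establish infectious shedding without showing that virus lies within the lesions.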